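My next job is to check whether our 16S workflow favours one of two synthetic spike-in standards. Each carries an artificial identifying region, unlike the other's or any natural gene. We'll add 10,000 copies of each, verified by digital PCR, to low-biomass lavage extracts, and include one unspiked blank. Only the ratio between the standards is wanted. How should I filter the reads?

Unequal input would be the obvious objection, but digital PCR covers that. I also notice sparse samples paired with a lone blank. Reagent templates near one copy per reaction drop into tubes unpredictably, so some will probably appear in the lavages and not in the control. If I were listing the bacteria present, those could become false positives.

To mislead me, however, they have to be counted in the answer, and no reagent bacterium carries either artificial region. Contaminants may take a share of the total reads, but the total cancels when I divide one standard's count by the other's.

Routine filtering will do. I'll trim primers, remove low-quality reads and chimeras, match what remains to the two references, and report the ratio for each extract.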